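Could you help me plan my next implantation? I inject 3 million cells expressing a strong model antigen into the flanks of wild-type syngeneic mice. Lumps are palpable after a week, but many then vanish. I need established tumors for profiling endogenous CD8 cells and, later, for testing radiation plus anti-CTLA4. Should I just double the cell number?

Extra cells may still be rejected by early CD8 responses. Keep your inoculum and give depleting anti-CD8 once, 200 µg intraperitoneally, at implantation. Every mouse may then grow a tumor, and by around three weeks you can expect plentiful infiltrating CD8 cells with exhaustion markers. Evidence is limited, so pilot against an isotype control and verify recovery in blood. For therapy, also treat undepleted mice and stain both groups' tumor-specific CD8 cells for CD103. Early immune blockade can prevent cures by your combination, though starting it three weeks after depletion is untested.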